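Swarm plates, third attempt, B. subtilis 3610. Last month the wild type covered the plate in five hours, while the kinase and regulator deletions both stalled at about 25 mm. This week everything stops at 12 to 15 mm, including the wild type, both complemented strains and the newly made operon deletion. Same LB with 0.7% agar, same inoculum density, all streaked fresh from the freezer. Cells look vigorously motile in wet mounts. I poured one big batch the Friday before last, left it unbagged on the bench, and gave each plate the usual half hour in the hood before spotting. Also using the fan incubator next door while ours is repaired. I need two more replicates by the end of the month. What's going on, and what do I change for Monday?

Your plates are almost certainly too dry. Swarming depends on a thin film of surface water, and a week or more unbagged on the bench, followed by the hood and a fan incubator, would remove it. With the wild type stalling too and the cells still swimming, there is no reason to suspect the strains. This run tells you nothing about the operon deletion yet.

For Monday, pour fresh LB with 0.7% agar that morning, or the day before and bag the plates once set. Use the same agar as last month, cool it to about 55°C and pipette 25 mL per plate. Dry them open in the hood for 15 to 20 minutes. Concentrate mid-log cells to your usual density (an OD of 10 is typical), spot 10 µL and dry only until it has soaked in, about 10 minutes. Incubate at 37°C in a single layer inside a prewarmed, lidded box with wet paper towels, away from the fan. Put a thermometer in the box, since the borrowed incubator may also run cool.

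If you can, run a wild-type pilot first, with fresh plates dried for 10, 20 and 30 minutes in the box and one more outside it. Within five hours you will know the best drying time and whether the fan matters. Choose the condition that reproduces last month's timing, because overly wet plates let cells swim or float outwards and could hide the mutant defect.

If fresh, humidified plates still fail, look for the clear surfactin ring ahead of the colony, check whether the agar or LB lot changed, and try 0.6% and 0.65% agar in a still incubator.

Once it works, run all six strains together on three plates each, marking the front hourly. Repeat later in the week with independent cultures and a fresh pour, and you will have both replicates. The operon deletion will need one further run to reach three.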